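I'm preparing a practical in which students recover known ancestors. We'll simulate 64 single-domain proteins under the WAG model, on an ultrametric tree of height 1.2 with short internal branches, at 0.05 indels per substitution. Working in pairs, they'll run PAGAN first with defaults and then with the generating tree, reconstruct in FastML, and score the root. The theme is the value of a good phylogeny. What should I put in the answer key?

The exercise asks one readout to stand for the performance of an entire method. That works only if an improvement is shared across the output. With heuristic software, even perfectly correct information can move the average one way and an individual result the other.

Your correct information is the generating tree, and your readout is just where PAGAN bucks the trend. Under these conditions, supplying the true guide improves most ancestors but makes those near the root considerably worse. Clustal Omega shares this behaviour, and its cause hasn't been established. Individual runs and software versions may differ, but expect the students' second score to be lower. They could leave believing that good phylogenies are harmful in general.

Write in the key that a correct guide tree's effect depends on both the aligner and the node, and widen the exercise so they can see it. Have them score a shallower node too, and repeat both runs in PRANK, which should benefit at each depth. Add MAFFT L-INS-i (`--localpair --maxiterate 1000`), which should give the best root, at roughly 0.8 accuracy against 0.7 for guided PRANK.

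Keep the generating tree in FastML throughout and leave the alignments untrimmed. Students should align each inferred ancestor to its true counterpart and report, separately for each node, accuracy = 1 − (extra residues + missing residues + mismatches) / pairwise alignment length.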